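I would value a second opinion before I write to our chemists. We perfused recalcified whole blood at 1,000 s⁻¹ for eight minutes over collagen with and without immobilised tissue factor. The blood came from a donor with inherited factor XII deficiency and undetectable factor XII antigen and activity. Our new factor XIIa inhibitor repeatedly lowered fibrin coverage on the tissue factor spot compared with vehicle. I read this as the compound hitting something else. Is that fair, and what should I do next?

Yes, that is fair. Your reading would be premature in normal blood, where fibrin on immobilised tissue factor (TF) can remain partly dependent on factor XIIa during short arterial perfusions. There, even a selective inhibitor may remove more fibrin on collagen/TF than on collagen alone. Your donor, however, has no detectable factor XII, so the compound's intended target is missing. Go ahead with an ordinary off-target investigation.

1. Exclude handling effects. Match the solvent concentration and the time since collection, alternate the run order, and use one batch of coated coverslips.
2. Repeat with several compound concentrations. Recalcify just before the chamber with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂ to ten parts blood, keeping your shear and run time.
3. Include corn trypsin inhibitor at 40 µg/mL, added at collection, which should have little effect in this blood. Include 1 µM inactivated factor VIIa as well, which should suppress fibrin on the TF spot.
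4. Image platelets and fibrin every two minutes, with the fibrin threshold above platelet-bound fibrinogen. An early loss of platelet coverage would be a reason to test platelet function too.
5. Calculate vehicle coverage minus treated coverage at each concentration, and report the baseline. Avoid percentages for spots near background.
6. Measure the prothrombin time and thrombin time with the compound. Then screen it against purified thrombin, factor Xa, factor IXa, factor XIa and TF-bound factor VIIa, covering the concentrations used in the chamber.

If the reduction survives the handling controls and grows with concentration, tell the chemists that the compound has activity independent of factor XIIa.

Should you move on to normal donors, a reduction on TF will no longer settle that question. Evidence for a factor XIIa contribution on that surface is limited and mixed across laboratories, so check for it in your own chamber with corn trypsin inhibitor.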